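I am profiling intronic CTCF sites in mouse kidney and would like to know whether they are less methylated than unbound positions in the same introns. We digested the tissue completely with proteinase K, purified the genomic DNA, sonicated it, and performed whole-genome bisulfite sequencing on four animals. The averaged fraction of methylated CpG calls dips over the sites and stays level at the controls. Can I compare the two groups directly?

Yes. Averages at CTCF sites can mislead when they count fragments recovered from sheared chromatin, as ChIP-seq does, because accessible sites release extra DNA. You removed the proteins before shearing and are measuring a fraction of calls at each position, so no chromatin input is needed.

After your normal conversion and coverage checks, calculate methylated calls divided by total calls in each site and its paired control. Average the paired differences within each mouse, then report the mean and confidence interval across mice. A consistently negative difference supports lower methylation at these sites.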